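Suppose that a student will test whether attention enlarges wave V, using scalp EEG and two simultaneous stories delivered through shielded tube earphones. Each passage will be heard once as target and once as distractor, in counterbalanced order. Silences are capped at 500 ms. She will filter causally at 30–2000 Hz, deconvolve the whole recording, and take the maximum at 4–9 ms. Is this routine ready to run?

Electrical pickup from the earphones is the usual fear, but the shielding and tubes address it.

The weaker point is that she identifies a source by latency alone. With a continuous stimulus, lag is not simply time since an isolated event. Large, slow responses to interruptions can be smeared over many lags, including those that seem too early for them.

Her half-second silences are such interruptions. The cortex responds when speech stops and when it resumes, and attention changes both responses. After deconvolution, they form a shift that starts before zero and continues beneath wave V. She could report a brainstem effect when only the baselines differ, and she cannot assume that her high-pass filter prevents this.

She should keep the identical passages, since balancing narrators alone would be insufficient, and add one operation between filtering and deconvolution. Wherever either talker is silent for more than 490 ms, she should set the EEG to zero, even if the other is speaking. Both response functions must come from this one masked recording, and she should compare their peaks only when the traces agree well before zero lag.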